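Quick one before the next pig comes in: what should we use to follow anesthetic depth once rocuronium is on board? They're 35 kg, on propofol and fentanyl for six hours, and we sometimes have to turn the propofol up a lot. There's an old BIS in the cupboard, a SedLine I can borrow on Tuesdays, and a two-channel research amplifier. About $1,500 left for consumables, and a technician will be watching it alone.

Use the BIS with its raw EEG showing, alongside heart rate and arterial pressure. It's available daily and simple for one person to watch. However, the index isn't validated in pigs, and rocuronium can lower it without deepening anesthesia, so a low number doesn't prove unconsciousness.

1. Check that it passes its self-test and accepts sensors you can still buy. At roughly $25 to $50 each, your budget should cover them plus spares.
2. Shave and degrease the forehead, run the sensor from there toward the temple, and tape it down.
3. Before rocuronium, confirm a slack jaw and no response to a dewclaw clamp on steady infusions. Note the BIS, trace, heart rate and pressure as that pig's baseline, and don't reduce the infusions on BIS alone.
4. Have the technician log these every five minutes, with 40 to 60 as a loose BIS guide. Watch the suppression ratio too, since high propofol rates can produce burst suppression and make the index erratic.
5. Write down an action rule. For a sustained BIS rise of 10 to 15, faster and smaller EEG waves, or a 20% rise in heart rate or pressure, pause surgery, check the line, give 1 mg/kg propofol and call for help. Add 2 to 5 µg/kg fentanyl if it followed stimulation. For flat stretches with hypotension, support pressure and reduce propofol in small steps.
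6. Where possible, let the block wear off periodically, confirm recovery with a nerve stimulator, and retest reflexes.

Pigs commonly need 8 to 20 mg/kg/h of propofol. When requirements jump, check for a leaking ear catheter and inadequate analgesia first.

If the BIS fails, borrow the SedLine and schedule for Tuesdays, though its index is also human-derived. The amplifier is better only if you need raw data and have someone to read it live. If nothing works today, hold off on the rocuronium.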